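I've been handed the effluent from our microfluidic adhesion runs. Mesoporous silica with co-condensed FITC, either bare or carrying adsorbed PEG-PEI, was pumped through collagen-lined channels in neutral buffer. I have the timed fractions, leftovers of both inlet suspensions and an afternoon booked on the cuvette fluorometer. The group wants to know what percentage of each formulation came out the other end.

First I'll bring the fractions, blanks and dilutions of each inlet suspension to 1 M NaOH and rock them overnight, freeing the dye into one common environment. My booking must move. Tomorrow I'll read at 490 nm excitation and 520 nm emission, taking concentration as (signal − blank)/slope from each formulation's own standards.

Positive charge suggests brighter fluorescein, yet this coating can dim it roughly 5 to 20 times, so a shared curve would make escaped particles seem stuck. That range is thinly supported, so I'll also compare both intact stocks at equal silica concentration.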